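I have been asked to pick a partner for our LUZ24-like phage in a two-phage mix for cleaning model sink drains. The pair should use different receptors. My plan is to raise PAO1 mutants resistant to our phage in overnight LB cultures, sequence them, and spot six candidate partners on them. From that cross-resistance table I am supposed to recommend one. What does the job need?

The whole table rests on my having real receptor mutants. Certain LUZ24-like phages replicate in LB while sparing so much PAO1 that resistant cells never take over. I could end up testing partners against ordinary sensitive cells. Those same phages clear PAO1 in acetate minimal medium, where mutants without the Psl receptor emerge. Scarce surface Psl in LB is one possible reason, as are growth rate and O-antigen shielding.

Labs get differing results here, so I'll test our own pair first. I'll set up triplicates at 10⁵ CFU/mL in LB and in MOPS with 20 mM acetate, calcium chloride and ferrous chloride, with and without one phage per cell. Then I'll log OD600 hourly for 24 hours at 37°C.

For selection, each sealed 200 µL well gets about 10⁵ cells and 10⁸ PFU, shaken for 36–48 hours. Survivors need three streaks, a resistance test, sequencing beside the parent, adsorption and complementation before they enter my table.

If LB clears while controls grow, I'll start there. If only acetate does, I'll raise the mutants in acetate.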